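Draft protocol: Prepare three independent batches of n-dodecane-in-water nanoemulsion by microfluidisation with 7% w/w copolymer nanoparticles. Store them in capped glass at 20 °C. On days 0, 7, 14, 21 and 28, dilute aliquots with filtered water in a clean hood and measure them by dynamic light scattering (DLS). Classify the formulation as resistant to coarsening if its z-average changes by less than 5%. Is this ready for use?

Comments: Dust, the usual enemy of light scattering, is adequately handled by the filtered water and hood. The pass criterion, however, asks an average over unseparated objects to certify that the entire collection is unchanged. Any rule of this kind leaves a gap, since a narrow distribution and a broad one can have the same average.

For these droplets the gap matters. Their oil is soluble enough to ripen, and the z-average can remain nearly constant for four weeks despite growth, broadening or the arrival of a second population. The cause of the mismatch is not known, but its consequence is that this protocol could pass a coarsening formulation.

A steady z-average is insufficient grounds for a pass. Rebuild the test around the full distribution before starting:

1. At every time point, including day 0, separate the droplets by analytical centrifugation. Begin with 1% v/v droplets and 2 mm cells, raising the speed in steps from 500 to 4000 rpm.
2. Convert creaming velocity v to diameter with d = √[18ηv/(Δρa)], where η is aqueous viscosity, Δρ the density difference and a the centrifugal acceleration. An oil density of 0.75 g/cm³ is adequate for relative changes.
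3. Overlay the volume-weighted cumulative distributions, and tabulate their means and standard deviations alongside DLS polydispersity.
4. Pass the formulation only if neither mean nor width increases beyond replicate scatter, and no coarse tail or second population develops.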